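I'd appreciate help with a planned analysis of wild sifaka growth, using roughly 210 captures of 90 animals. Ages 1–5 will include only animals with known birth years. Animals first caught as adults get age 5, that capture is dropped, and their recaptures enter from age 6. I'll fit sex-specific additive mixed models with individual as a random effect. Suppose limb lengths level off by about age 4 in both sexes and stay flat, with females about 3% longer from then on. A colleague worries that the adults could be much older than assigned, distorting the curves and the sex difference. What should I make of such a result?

The error caused by a wrong age is roughly the age error multiplied by the growth rate over that interval. For an illustrative 200 mm limb segment, the 3% sex difference is 6 mm. A juvenile growing at roughly 20 mm a year would be badly misplaced by a one-year error, but ages 1–5 contain only animals with known birth years. After age 4, growth has run out, so an animal entered as 6 but really 16 contributes the same length at either age.

For underestimated ages to create the sex difference, adult length would have to keep changing. Even with females averaging five years older than males, it would take about 1.2 mm a year, or 6% per decade. Mature long bones do not lengthen like that, and such a trend should appear in recaptures, whose intervals are known regardless of assigned age.

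The opposite error, classing a still-growing animal as adult, is also contained. An apparently adult three-year-old has its first capture dropped and is about 4 or older when recaptured in a later year, already on the plateau.

The result can therefore be taken at face value: limb growth finishes at about age 4, and adult females are about 3% longer. Known-age animals anchor the timing, while the estimated-age adults help establish the plateau's height. With about 2.3 captures per animal, the timing will be approximate, and assigned ages should not be used for claims about ageing, but the colleague's concern does not undermine either finding.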